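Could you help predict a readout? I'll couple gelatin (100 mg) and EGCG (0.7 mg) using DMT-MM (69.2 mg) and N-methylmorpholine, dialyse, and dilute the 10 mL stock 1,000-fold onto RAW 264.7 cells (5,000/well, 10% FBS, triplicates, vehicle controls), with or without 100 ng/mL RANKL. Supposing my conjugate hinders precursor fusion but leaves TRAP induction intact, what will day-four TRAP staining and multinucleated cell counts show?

TRAP staining reports an enzyme that precursors express before they fuse, whereas the osteoclast count also requires several nuclei, conventionally three or more, within one cell. The two readouts can therefore separate. The assay is usually applied to soluble factors and small molecules, and assumes that the additive leaves cells alive, attached and numerous enough to meet, without disturbing the stain. It is worth checking that a modified protein satisfies those conditions.

Toxicity could mimic poor fusion by thinning the culture. However, your dilution gives at most 10 µg/mL gelatin and 0.07 µg/mL EGCG, or about 0.15 µM. EGCG generally needs tens of micromolar to harm these cells, roughly a hundred times more. DMT-MM would be about 25 µM if none reacted or was removed, but it is consumed or hydrolysed, and dialysis should cut it, its by-products and N-methylmorpholine by orders of magnitude. Appreciable killing is unlikely, and would show as cell loss in your conjugate wells without RANKL.

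Gelatin could also gel, alter attachment or hold dye, but at this dilution it cannot form a gel and is only a few tenths of a percent of the protein supplied by serum. The medium is washed away before staining, so interference from this trace of protein and polyphenol should be negligible.

On day four, expect RANKL plus vehicle to give large TRAP-positive multinucleated cells among stained mononuclear ones. RANKL plus conjugate should give a similarly well-populated well with plenty of TRAP staining, but mostly in mononuclear or binucleate cells, with fewer and smaller cells reaching three nuclei. Wells without RANKL should show little staining and essentially no osteoclasts, with or without conjugate. The multinucleated count will therefore fall while the proportion of cells that are TRAP-positive stays broadly similar, which is the pattern expected from impaired fusion with preserved TRAP induction.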